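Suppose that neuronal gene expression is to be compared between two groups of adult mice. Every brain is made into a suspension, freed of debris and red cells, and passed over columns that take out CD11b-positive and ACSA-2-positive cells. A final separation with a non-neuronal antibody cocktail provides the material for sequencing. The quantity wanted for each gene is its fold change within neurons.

A fold change taken straight from these samples could report regulation where only the cell mixture changed. To see why, let cell type i contribute Nᵢ cells, each containing rᵢ RNA and escaping the magnet with probability pᵢ. Its share of the collected RNA is

wᵢ = Nᵢpᵢrᵢ / Σⱼ Nⱼpⱼrⱼ.

A gene expressed at level xᵢ in each type is then measured as Σᵢ wᵢxᵢ. Doubling the endothelial share doubles an endothelial gene's signal without altering any neuron.

When the cocktail labels well, purity can exceed 90%. When it labels endothelium or oligodendrocytes weakly, their p stays high, and the earlier columns target neither. We must therefore identify escaping cells, then lower p through extra labeling or N through prior removal.

1. Test cocktail-only flow-through by RT-qPCR for Map2 and Tubb3 (neurons), Cldn5 and Pecam1 (endothelium), Olig2, Aif1 and Gfap (glia), and Kcnj8 and Rgs5 (pericytes, which CD31 beads do not target).
2. If oligodendrocytes persist, try anti-O4 depletion first in subsequent preparations.
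3. Pellet for 10 minutes at 300 × g and 4°C. Resuspend in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA.
4. Label with 20 µL of cocktail for 5 minutes at 2–8°C.
5. Add 20 µL of anti-biotin MicroBeads directly, **plus 10 µL of CD31 MicroBeads if endothelium persisted**. Hold for 12 minutes at 2–8°C.
6. Load in 500 µL onto a rinsed LS column in the magnet, collecting the flow-through and two 1 mL washes.

Results across laboratories are mixed, so compare split samples with and without CD31 beads. If Ct(Cldn5) − Ct(Map2) increases by d, relative endothelial signal has fallen about 2^d-fold. Titrate against neuronal recovery if needed.

Finally, the denominator above is the total RNA, which may come from only tens of thousands of cells. Measure it, and below approximately 100 ng use a single low-input method throughout the comparison.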